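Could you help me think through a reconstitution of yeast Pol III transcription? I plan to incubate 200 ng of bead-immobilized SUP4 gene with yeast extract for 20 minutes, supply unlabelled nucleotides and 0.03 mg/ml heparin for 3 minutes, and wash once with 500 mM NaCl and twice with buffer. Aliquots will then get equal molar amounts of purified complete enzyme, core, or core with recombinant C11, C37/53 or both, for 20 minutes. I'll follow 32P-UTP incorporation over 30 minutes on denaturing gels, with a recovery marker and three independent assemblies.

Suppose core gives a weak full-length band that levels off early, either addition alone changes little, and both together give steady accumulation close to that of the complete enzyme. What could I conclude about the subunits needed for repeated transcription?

The obvious reading is that core can make a transcript, but needs both C11 and C37/53 to keep transcribing efficiently. An early plateau is what one or a few rounds would give, whereas steady accumulation on a fixed amount of template points to recycling.

That could be undone if polymerase from the extract survived on the beads and supplied the activity. However, the nucleotide chase lets it run off, heparin blocks rebinding, and the salt wash strips it while leaving the very stable TFIIIB–DNA complex. Any remainder would also be present in every aliquot, so the weak, plateauing core reaction sets an upper limit on its contribution. It could not reasonably explain sustained synthesis appearing only when both additions are made.

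The straightforward reading therefore holds. C11 and C37/53 are jointly required for efficient repeated transcription of SUP4 in this system, and together they restore core to nearly complete activity. The conclusion applies to the cycle as a whole, since accumulation depends on termination and release as well as reinitiation.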